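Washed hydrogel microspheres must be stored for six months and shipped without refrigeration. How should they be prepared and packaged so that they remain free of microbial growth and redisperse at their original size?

For stable gels such as polyacrylamide, ship them wet with a preservative, which best retains their size.

1. Suspend them at 10 to 50% settled volume in sterile buffer with 0.05% Tween 20.
2. Add 0.05% ProClin 300. For cell work, omit it and autoclave if the gel allows, or prepare them aseptically.
3. Nearly fill sterile, gasketed polypropylene bottles, bag them with absorbent and protect them from freezing.

Degradable or protein-loaded gels are better freeze-dried in 5 to 10% trehalose and sealed in foil with desiccant, though you must confirm that they reswell fully.

Either way, check size, clumping and microbial growth after a month at 40 °C, and retain a room-temperature sample for six months. Always measure in the same buffer, since salt and pH affect swelling.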